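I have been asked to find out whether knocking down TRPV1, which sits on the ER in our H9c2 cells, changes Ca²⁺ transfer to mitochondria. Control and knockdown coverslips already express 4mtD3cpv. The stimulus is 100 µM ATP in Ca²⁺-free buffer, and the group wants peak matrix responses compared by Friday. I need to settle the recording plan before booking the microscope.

Is this sensor sensitive enough? I would worry if I were opening ER TRPV1 with resiniferatoxin, because that slow leak competes with SERCA reuptake and can lift matrix Ca²⁺ too little for 4mtD3cpv to register. That job would call for mito-R-GECO1. My stimulus, however, is ATP, which releases a fast, large burst through IP₃ receptors. Such bursts suit 4mtD3cpv, and its ratio helps with expression differences between groups. I will use the existing coverslips, record a baseline, add ATP, and compare peak changes in the background-subtracted ratio.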